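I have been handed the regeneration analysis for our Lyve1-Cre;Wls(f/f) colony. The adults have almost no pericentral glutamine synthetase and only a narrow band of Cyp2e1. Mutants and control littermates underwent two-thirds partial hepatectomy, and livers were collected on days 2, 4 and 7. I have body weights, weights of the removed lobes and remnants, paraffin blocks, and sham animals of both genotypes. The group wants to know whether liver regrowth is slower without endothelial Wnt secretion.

I should compare regrowth directly between genotypes, using the animals already collected.

This line would worry me in an acute carbon tetrachloride experiment. That chemical needs activation by Cyp2e1, and mice that lose endothelial Wls beforehand can show no detectable injury despite some remaining Cyp2e1 staining. They may then have nothing to repair, so I would need to dose first and induce deletion afterwards. Our mice lost their tissue to surgery. The size of that loss depends on which lobes were removed, whatever enzymes they contained, so both genotypes have a real deficit to replace.

My analysis can follow the usual order.

1. I will check the surgical records and express resected weight relative to body weight, as I would for any hepatectomy. I will also note deaths and complications by genotype.
2. I will calculate liver weight divided by body weight for each mouse, then divide that by the mean ratio in shams of the same genotype. This keeps a smaller starting liver from being mistaken for poor regrowth.
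3. I will stain for Ki67 with a hepatocyte marker and count the positive fraction on coded slides, sampling across the lobule.
4. I will examine H&E sections for necrosis or congestion that could indicate a surgical problem.
5. I will compare genotypes across the three days, treating each mouse as one observation and reporting confidence intervals. The later samples will help show whether an early lag closes.

The missing glutamine synthetase belongs to the mutant baseline, so I will not score it as surgical damage. If mutants proliferate less and regain mass more slowly after equivalent resections, I can report slower regeneration in this line. There is no need to rebuild the experiment around a later deletion.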